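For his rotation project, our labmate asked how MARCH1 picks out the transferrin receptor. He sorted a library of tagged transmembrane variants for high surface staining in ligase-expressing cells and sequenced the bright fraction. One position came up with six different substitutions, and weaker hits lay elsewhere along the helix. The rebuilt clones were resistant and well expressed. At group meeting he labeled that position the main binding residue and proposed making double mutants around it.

Six hits at one site look persuasive, but there may simply be six ways to cause trouble there. A position can be sensitive to what is inserted while its native residue is entirely expendable. Double mutants would inherit the same ambiguity.

His next construct should carry polyvaline across the full hydrophobic span, with unchanged length, boundary residues, juxtamembrane segments and cytoplasmic lysines. This receptor is a dimer, so he should confirm assembly as well as comparable surface display. Failure of either would make the result uninterpretable.

He can then score downregulation as 1 − (log P − log B)/(log M − log B). Here P is geometric mean tag staining with MARCH1, M is that without MARCH1, and B comes from cells lacking the tagged receptor. Wild type and a resistant tail truncation provide the benchmarks.

A wild-type score would show that the replaced side chains are unneeded and point to interference. A score near zero would favor a sequence requirement, especially if another ligase still works, and make add-backs worthwhile. Meanwhile, his slide should read "substitutions incompatible with downregulation".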